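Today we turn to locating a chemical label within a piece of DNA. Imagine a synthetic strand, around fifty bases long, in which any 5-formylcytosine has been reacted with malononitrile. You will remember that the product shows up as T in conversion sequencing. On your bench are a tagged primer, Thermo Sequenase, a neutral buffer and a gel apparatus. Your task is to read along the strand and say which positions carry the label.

Most of you would reach for more dATP to help the enzyme past something that reads as T. You would get more truncated DNA in every lane. At pH 7.0, A and G compete for that site, and the polymerase pauses once it has added A. You want G to win.

How hard must you push? Borrowing a preference from the related KlenTaq enzyme, we estimate the A fraction as 1.7[dATP]/(1.7[dATP] + [dGTP]). Fourfold excess dATP gives about 85%, whereas fourfold excess dGTP gives about 30%. Those numbers predict insertion, and they are not measurements of stalling.

So first, and above all, set dATP at 37.5 µM and dGTP at 150 µM. The remaining two dNTPs are each 75 µM.

Second, prepare six 10 µL reactions with that mix, each holding 4 pmol template, 3 pmol primer and 2 U polymerase. Leave one free of terminator. Four others get one apiece of 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP.

Third, because some ddGTP termination makes the adduct resemble C, give the last tube 112.5 µM 3,7-dideaza-ddATP. You may have to have it made. At pH 7.0 it is protonated and recognises the adduct. Should it also mark ordinary T positions, reduce it.

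Fourth, give this slow insertion two hours at 60 °C, and then run your gel. Only a strong analogue band exceeding the terminator-free background counts as a label.

Some pausing may survive. If it is severe, shift further towards dGTP, keeping each standard terminator in proportion to its dNTP. Follow stalled versus finished product, and look out for stops from dATP starvation. Mass spectrometry can identify the base ending a stalled strand.

Finally, the evidence is thin and qualitative. Another enzyme, another pH or a longer template means titrating again. PCR and genomic samples remain unvalidated, and in a C-to-T assay you would be suppressing your own signal.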